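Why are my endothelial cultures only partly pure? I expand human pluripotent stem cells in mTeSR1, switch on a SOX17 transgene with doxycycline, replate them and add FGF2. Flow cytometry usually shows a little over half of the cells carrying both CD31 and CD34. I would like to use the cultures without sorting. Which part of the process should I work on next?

Best answer: Start with the medium used before induction. Grow the cells in albumin-free E8 for several passages, then induce exactly as before. Three passages is a sensible start, although no minimum is known. Cells kept in mTeSR1 can stall near 60% purity, and extra FGF2 does not close the gap, whereas E8-adapted cells can reach roughly 90%. The cause is unknown, and the evidence comes from one embryonic line. Check yours by inducing E8 and mTeSR1 cultures identically and measuring CD31/CD34 co-staining on the same day.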